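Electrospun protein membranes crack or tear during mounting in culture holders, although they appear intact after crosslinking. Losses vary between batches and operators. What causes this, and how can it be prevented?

The likeliest cause is that the membranes are too dry when mounted. Water plasticizes proteins, so dry crosslinked mats are brittle, and room humidity and handling time can explain the variation. Wet them in 70% ethanol, exchange into PBS, and mount them wet, carried on a strip of backing film.

Next is stress from the holder, since sharp edges, twisting and overtightening all start tears. Add a thin silicone gasket, leave slight slack for shrinkage and standardize the closing force. Cut with a fresh punch, as edge nicks spread easily.

The third possibility is inconsistent thickness or crosslinking. Too much crosslinking makes mats brittle, while too little leaves them weak when wet. Measure each batch's thickness and fix the crosslinking time, temperature and reagent amount.

To separate these, have two operators each mount about five dry and five wet pieces from one batch. Improvement with wetting points to dryness, while tears at the rim or mostly with one operator point to clamping. If whole batches still fail, look at thickness and crosslinking.

If losses persist, attach the mats to support rings before crosslinking so that nobody handles the bare membrane, or back them with an open mesh. Very thin gelatin (around 10 µm) that you crosslink in vapor can instead be spun onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, which support it during mounting and then dissolve away. Clamp that stack dry, since water and ethanol both remove the backing, and avoid sharp bends because it is brittle. Check mounted membranes against a light for pinholes before seeding.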